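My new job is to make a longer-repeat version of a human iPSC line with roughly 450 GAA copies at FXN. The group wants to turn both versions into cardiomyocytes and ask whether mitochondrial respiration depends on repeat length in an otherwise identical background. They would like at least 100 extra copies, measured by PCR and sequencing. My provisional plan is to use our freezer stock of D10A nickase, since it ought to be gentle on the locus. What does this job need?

Longer alleles appear when a cell repairs a lesion beside the repeat and gains copies, and the kind of lesion matters. In mouse ES cells with 400 FXN repeats, one double-strand break adds roughly 100–240 copies in a few percent of clones and leaves most unchanged. A D10A nick yields no detectable expansions there, so my gentle option could give me plates of parental bands.

I'll therefore begin with wild-type Cas9 and one guide cutting 13 bp downstream. The yield in human cells is unsettled, and even the mouse results differ between labs, so I need my own check before promising a line.

I'll size about 96 clones each after mock, wild-type and D10A treatment, with one guide shared by the enzymes. Each PCR will run beside parental DNA, and I won't count failed reactions as gains. Longer products will get long-read sequencing, including the flanks, where cutting may leave indels. If the first plate is empty, I'll continue to about 300 cut clones before changing guides. I'm ordering wild-type protein today.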